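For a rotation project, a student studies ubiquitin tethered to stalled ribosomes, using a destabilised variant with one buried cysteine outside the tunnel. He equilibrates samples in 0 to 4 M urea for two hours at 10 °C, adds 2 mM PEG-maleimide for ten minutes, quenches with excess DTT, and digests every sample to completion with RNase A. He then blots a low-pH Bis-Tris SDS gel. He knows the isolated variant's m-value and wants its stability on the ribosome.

**1. Can he quantify the bands at the same heights in all lanes?**

Yes. Band positions become a concern when the loaded species is peptidyl-tRNA, which can run faster after incubation at intermediate urea concentrations despite SDS. That behaviour requires the attached tRNA. He digested every sample before electrophoresis, so he is looking at free chains, which should form level rows. He needs no additional series to map a shift. If a band did stray, he would check for ordinary faults such as proteolysis or a distorted gel.

**2. How does he turn the blot into a measure of unfolding?**

He identifies the lower row as unlabelled chain and the slower row as its PEG adduct, using a sample without reagent as a reference. He chooses an exposure in the linear range, places a straight line of equal boxes over each row, and subtracts local background. For each lane, he calculates f = labelled/(labelled + unlabelled). This ratio cancels differences in loading. Because he quenched the reaction before digestion, it still records how accessible the cysteine was while the chain was tethered.

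**3. How does he obtain the free energy, and what limits apply?**

He fits f = a + bK/(1 + K), where K = exp[m([urea] − C)/RT]. The parameter a is the folded baseline, b is the amplitude, C is the midpoint, R is the gas constant and T is 283 K. He keeps only points below about 3 M unless he has verified that the ribosomes remain intact above that, since dissociation during incubation would change what was labelled. This narrow range constrains the slope poorly, so he fixes m at the isolated variant's value and states that assumption. The unfolding free energy is mC.

To validate the assay, he compares labelling with circular dichroism for the isolated variant, and checks that a complex with a very long linker approaches the same stability.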